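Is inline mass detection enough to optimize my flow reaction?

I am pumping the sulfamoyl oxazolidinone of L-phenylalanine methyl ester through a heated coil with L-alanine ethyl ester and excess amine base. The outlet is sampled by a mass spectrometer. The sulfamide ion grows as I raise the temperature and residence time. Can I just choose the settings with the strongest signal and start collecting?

No, because that ion counts your product and its diastereomer together. A coil combines heat and base just as a flask does, and both α-centres may invert. The settings that improve conversion could also worsen the mixture. This is extrapolated from limited observations on other amino esters, so test your own stream.

Collect aliquots at each setting and expect that carbon signals may come in pairs, possibly of similar height. Measure the ratio by HPLC, after spiking with product made from D-alanine ester to prove that the isomers separate. If you must keep the coil, minimize base, temperature and residence time.

I would switch to the sulfamoyl chloride in batch. Heat the phenylalanine ester hydrochloride in acetonitrile with 3.3 equivalents of sulfuryl chloride, without base, at 60 °C for 24 hours, scrubbing the gases. Evaporate, extract into ether, filter and concentrate. Add 1.1 equivalents of the alanine salt in dichloromethane, cool in ice and finish with triethylamine, up to about 2.1 equivalents. Work up after half an hour at room temperature, and check that ratio too.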